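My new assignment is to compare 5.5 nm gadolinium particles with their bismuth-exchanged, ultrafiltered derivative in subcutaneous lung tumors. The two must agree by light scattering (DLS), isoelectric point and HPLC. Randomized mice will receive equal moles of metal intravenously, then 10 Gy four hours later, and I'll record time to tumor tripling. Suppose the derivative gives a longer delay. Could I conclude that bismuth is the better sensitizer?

That inference needs equal injections to give equal exposure, yet one material gets extra processing and both lie near a size limit for removal. Populations on slightly different sides of such a limit can drain at very different rates, however alike they look in a vial.

Here the limit is glomerular filtration, around 6–8 nm. By four hours the parent should have largely left the blood. The derivative may not have, probably because processing removes its smallest members. It could have more metal in and around the tumor when the beam comes on. I'd be crediting bismuth with an advantage partly due to exposure, and overlooking the added risk to healthy tissue.

I couldn't draw that conclusion, then. Identical DLS, isoelectric point and retention leave pharmacokinetics an open question, and DLS may not even reveal a gap of 1–2 nm. I'll put both particles through Taylor dispersion analysis with ICP-MS detection in the same session. I'll also measure each metal in blood, tumor, nearby tissue, kidney, liver and spleen at 1, 4 and 24 hours and 7 days, using the treatment dose and at least three mice per point. Each particle gets its own interval, with blood cleared and tumor content still high. If those intervals differ, I'll include matched-interval groups and weigh the measured tumor metal before attributing anything to bismuth.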